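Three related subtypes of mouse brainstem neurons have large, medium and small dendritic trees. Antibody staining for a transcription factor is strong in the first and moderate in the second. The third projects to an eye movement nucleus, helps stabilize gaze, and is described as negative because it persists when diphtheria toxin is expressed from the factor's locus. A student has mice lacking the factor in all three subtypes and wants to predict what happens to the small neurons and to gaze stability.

Question 1. What must the student establish before predicting anything?

She must establish whether the small neurons express the gene, since a locus can supply useful factor without driving lethal amounts of toxin. She should label them retrogradely, perform fluorescent in situ hybridization, and subtract background from each cell's mean intensity. Knockout tissue checks specificity. If sensitive testing finds nothing, she should expect no direct effect.

Question 2. Suppose expression is weak but real, and tree size follows expression. What should deletion do?

It should make the small trees smaller, along with the others. Ranking last in normal animals does not prevent further change. She should compare matched regions, ask whether higher-expressing regions shift more, confirm identity with markers, and count neurons to detect loss. This expectation rests on one factor in another system, so a pilot must establish its size.

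Question 3. Would the presence of compensatory eye movements show that function is intact?

No, because the expected behavior is weakened but present. She should measure gain, which is eye velocity divided by head velocity, and its variability. Assigning a deficit to gene loss in the small neurons requires deletion limited to that projection.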